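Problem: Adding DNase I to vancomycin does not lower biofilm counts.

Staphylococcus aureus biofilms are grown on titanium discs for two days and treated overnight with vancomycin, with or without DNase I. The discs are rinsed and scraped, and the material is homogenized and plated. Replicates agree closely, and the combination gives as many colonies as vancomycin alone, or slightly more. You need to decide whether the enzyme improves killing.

Possible cause: Staphylococcal clumps can survive homogenization, and each yields one colony. DNase can split them, giving more colonies per survivor. A fivefold drop in viable cells per particle would cancel an extra 80% kill, however good the replicates.

Remedy: Repeat with vehicle (V), enzyme alone (E), vancomycin alone (A), and both (C), counting treatment fluids and rinses too. E above V suggests dispersal, although equal counts do not exclude it.

Most importantly, inspect the homogenates you plate under a microscope. If clumping differs, wash out the vancomycin, split samples from every arm, and mildly sonicate half. Choose a setting where counts plateau without harming an already dispersed culture. Confirm that particle sizes match, then compare counts.

On mean log10 counts, also estimate (C − A) − (E − V) with its confidence interval. A negative value supports extra killing only if dispersal inflates counts similarly with and without vancomycin. Both this adjustment and the recovery step need local validation.

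Interpretation: Equal counts at matched dispersion mean no detectable extra killing. Unchecked counts establish neither failure nor hidden killing.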